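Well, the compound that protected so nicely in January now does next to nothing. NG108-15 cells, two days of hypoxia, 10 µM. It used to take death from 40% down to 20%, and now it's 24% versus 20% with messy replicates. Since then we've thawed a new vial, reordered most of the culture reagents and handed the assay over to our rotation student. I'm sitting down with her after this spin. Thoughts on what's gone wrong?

It looks as though you've lost the injury. Treated death is still 20%, while untreated death has fallen from 40% to 24%, leaving little to rescue. I'd check these in order:

- The hypoxia may be milder. A leaking seal, shorter flush or mid-run opening would also explain the scatter. Watch her set up a run, check oxygen at both ends and pre-equilibrate the medium.
- Plating or handling may differ. Fewer cells or more medium delays glucose depletion, and NG108-15 cells detach easily, so washing can discard the dead ones. Restore January's density and volume, and count floaters.
- The new reagents may be more protective. Compare glucose (1 versus 4.5 g/L), pyruvate and serum lot, and return to the originals where possible.
- Serum may have been cut before or during exposure. Starved neuroblastoma cells can resist hypoxia, probably because they spend less ATP making protein. Some other cell types die more instead, so if her serum level differs from January's, test both.
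- The new vial may behave differently. Compare passage numbers, test for mycoplasma and allow two or three passages after thawing.

Ask her to walk you through a run beside January's notes, making clear that several things changed at once. Unwritten steps often vanish in handovers.

Then have her and the previous operator plate side by side in one chamber, using old and new medium if available, with vehicle only and air controls. If neither gets 40% death, thaw an earlier vial or extend the exposure. Once the injury is back, retest the compound from fresh stock.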